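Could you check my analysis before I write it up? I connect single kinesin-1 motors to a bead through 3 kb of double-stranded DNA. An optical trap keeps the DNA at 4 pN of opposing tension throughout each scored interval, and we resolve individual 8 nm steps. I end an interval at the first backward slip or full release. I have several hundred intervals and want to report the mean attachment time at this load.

Scaling these times down because the motor carries long DNA would make your answer too short. That concern belongs to freely trailing DNA, which diffuses slowly and can lengthen visible runs by up to about half, probably by giving a detached motor time to rebind unseen.

Your DNA is under tension, so a motor that lets go is pulled backward, and you already end the interval at that slip. Fit the durations as usual, bootstrap a confidence interval, and report the uncorrected mean with the load and your smallest detectable slip.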